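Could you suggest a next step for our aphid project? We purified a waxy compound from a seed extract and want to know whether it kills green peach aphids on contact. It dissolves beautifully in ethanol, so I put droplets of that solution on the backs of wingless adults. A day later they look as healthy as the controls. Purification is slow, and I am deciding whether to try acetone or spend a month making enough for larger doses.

First repeat your present doses with 0.01% Tween-80 in the ethanol, keeping it constant in every dilution and the control. Add 100 µL of 1% ethanolic stock to 9.9 mL of ethanol. A dissolved lipophilic compound can appear inactive without surfactant, probably because it spreads and penetrates poorly. This advice rests mainly on psyllids, so check that the vehicle kills under 10% of your aphids, and run matched Tween-free doses with their own control. Killing only with Tween means formulation was limiting. If both fail, then try acetone or more compound.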